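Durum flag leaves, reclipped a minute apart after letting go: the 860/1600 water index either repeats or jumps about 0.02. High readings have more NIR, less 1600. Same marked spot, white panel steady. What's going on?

My best bet is that you're sometimes clipping the leaf the other way up, and the high readings are the lower face. In durum flag leaves it tends to reflect more NIR and less at 1600 nm, probably because of structure or composition, so it looks wetter at the same water content. Flag leaves twist, the faces look alike, and the mark can show through. Two repeatable levels would fit that. Opposite changes in the two bands argue against a simple brightness shift, and real water content shouldn't bounce within a minute.

1. Test the face first by taking five reclips on each side. If the two groups differ by about 0.02, mark the upper face and always turn it toward the lamp. The gap can vary with watering, so don't subtract a constant from mixed scans. Try fitting the PROSPECT leaf model for equivalent water thickness, and check that both faces then agree.

2. The leaf may be folding, or the window catching more midrib. Thicker tissue scatters more NIR and absorbs more at 1600 nm, which matches your pattern. Compare centered and offset placements, then flatten the blade and use a tape guide.

3. A second leaf or a changed backing can raise NIR, though it would rarely lower 1600 nm. Check that only one blade lies against the clean black pad.

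Also take five quick scans without opening the clip. If those agree, placement is responsible, whereas jumps suggest a loose fiber or detector trouble. If you can't eliminate it, use the median of three to five clips per leaf, all on one face, and don't simply discard the high readings.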